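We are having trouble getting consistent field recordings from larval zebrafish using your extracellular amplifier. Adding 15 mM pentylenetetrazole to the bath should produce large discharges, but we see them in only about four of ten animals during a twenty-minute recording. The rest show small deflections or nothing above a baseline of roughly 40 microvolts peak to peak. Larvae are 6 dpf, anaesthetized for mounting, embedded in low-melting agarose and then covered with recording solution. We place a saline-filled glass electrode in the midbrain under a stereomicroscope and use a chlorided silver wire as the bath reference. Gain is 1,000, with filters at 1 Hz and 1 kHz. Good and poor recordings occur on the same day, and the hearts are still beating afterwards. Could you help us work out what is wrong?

The most likely cause is variation between preparations, particularly leftover anaesthetic and slow drug access through the agarose. Good recordings on the same day make an amplifier fault unlikely, and your gain and filters are suitable.

1. Pentylenetetrazole may be arriving too slowly. Agarose delays onset, so twenty minutes can miss responders. Mount each larva near the surface in a minimal amount of 1.2 to 1.5% agarose, exchange the bath for freshly made, premixed 15 mM solution, and record for 45 to 60 minutes.
2. Anaesthetic may be suppressing activity. Tricaine, if that is what you use, blocks sodium channels and lingers in the gel. Keep exposure brief and consistent, leave it out of the agarose, and wash for 15 to 20 minutes with several changes. If movement is a problem, use a paralytic such as 300 µM pancuronium, as your animal protocol permits.
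3. Electrode placement may vary. A tip pressing on the skin or sitting in the ventricle picks up little. Aim for one optic tectum, off the midline, advancing until the skin dimples and gives, then stop just inside. Use electrodes of about 2 to 7 megohms, replacing any that clog or break.

To tell these apart, leave a quiet preparation running to 45 minutes. Late discharges point to drug access or anaesthetic. If it stays quiet, insert a fresh electrode into the other tectum, where immediate discharges implicate the first electrode or its position. Before adding drug, it is also worth switching the light off and on, since a tectal response confirms both placement and recovery from anaesthesia.

Your 40 microvolt baseline should not hide large discharges, which usually reach several hundred microvolts or more. Lowering the high-pass filter to 0.1 Hz, if available, will preserve more of their slow component.

If the yield remains low, check that free-swimming siblings convulse within about twenty minutes in the same solution. If they do not, replace the drug stock. If they do, try 20 to 40 mM for embedded larvae.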